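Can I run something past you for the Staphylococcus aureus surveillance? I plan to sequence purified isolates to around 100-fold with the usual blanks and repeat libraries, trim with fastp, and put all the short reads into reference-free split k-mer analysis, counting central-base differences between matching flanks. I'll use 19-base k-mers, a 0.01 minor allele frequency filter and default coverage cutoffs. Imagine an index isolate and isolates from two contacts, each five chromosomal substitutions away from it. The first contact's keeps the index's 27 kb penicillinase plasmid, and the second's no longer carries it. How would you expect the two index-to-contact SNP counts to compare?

Let's draw what gets counted: two matching flanks with a different base between them. When the plasmid disappears, roughly 27,000 split k-mers disappear with it. Nearly all have no partner in the second contact, so they become presence-or-absence differences and add nothing to the SNP count.

We could still get a false SNP if a plasmid k-mer shared its flanks with a chromosomal one but had a different centre. With 18 flanking bases, 27,000 plasmid positions against 2.8 million chromosomal positions on two strands give roughly two chance matches, perhaps ten to twenty allowing for AT richness. Shared mobile elements could add more. That would matter beside five real SNPs if the index were called as the plasmid base and the plasmid-free isolate as the chromosomal base.

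But the index contains both versions. At, say, five plasmid copies per chromosome, the chromosomal base makes up about a sixth of the observations, well above our 0.01 filter and with ample coverage. The site is therefore ambiguous and drops out of a count of unambiguous differences. We would need around a hundred plasmid copies to filter away the chromosomal base, which is implausible for a 27 kb penicillinase plasmid.

Could that permissive filter admit sequencing errors? At 100-fold depth, the coverage cutoffs remove most isolated errors. Any that survive sit beside the abundant correct base, so they would occasionally mask a site rather than create a clean substitution, and would affect both comparisons alike.

We should expect essentially equal counts, about five SNPs for each contact, occasionally fewer if a substitution lies in a repeat or within a flank's length of another. Plasmid loss will appear separately as roughly 1% fewer shared k-mers for the second contact and should not hide the link.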